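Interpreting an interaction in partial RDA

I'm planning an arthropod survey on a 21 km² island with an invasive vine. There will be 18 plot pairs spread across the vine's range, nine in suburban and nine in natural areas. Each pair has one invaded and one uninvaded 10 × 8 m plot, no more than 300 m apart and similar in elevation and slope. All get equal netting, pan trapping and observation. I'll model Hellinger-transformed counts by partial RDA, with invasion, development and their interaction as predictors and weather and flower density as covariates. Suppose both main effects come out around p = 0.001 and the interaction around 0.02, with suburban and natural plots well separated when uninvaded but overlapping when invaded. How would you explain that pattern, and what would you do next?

The pattern suggests biotic homogenisation: suburban and natural areas support different arthropod communities, but that distinction weakens where the vine grows. A plausible explanation is that it replaces different vegetation with the same foliage, structure and flowers, favouring the same taxa in both settings.

Could proximity produce this? Neighbouring plots may exchange arthropods, but each pair contains both invasion states, so exchange would tend to shrink the invasion contrast. Pairs are also spread across the vine's range, and both invasion states share the same geography. Proximity therefore does not readily explain why only invaded plots converge.

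Next, compare suburban and natural plots separately within each invasion state, and estimate how much the distance between their centroids shrinks in the full Hellinger space. Keep the pairing in the tests, permuting within pairs for invasion and whole pairs for development. Test the interaction by comparing within-pair differences between settings. Then identify whether the convergence comes from losing habitat specialists or gaining shared generalists. Vine removal would provide a direct test of causation.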